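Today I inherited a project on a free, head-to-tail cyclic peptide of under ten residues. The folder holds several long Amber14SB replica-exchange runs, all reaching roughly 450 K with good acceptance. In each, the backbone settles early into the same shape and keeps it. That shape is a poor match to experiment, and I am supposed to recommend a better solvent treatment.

The backbone settles and never comes back, which is a one-way transition and cannot establish a population. Getting out may take a simultaneous flip of neighboring ψ angles. Every repeat has that obstacle, however readily temperatures swap, so I have no case against the solvent yet.

First I'll compare φ, ψ and ω with the reference and trace the mismatched angles along continuous replicas. My main test will be a ceiling high enough for repeated crossings, with the force field and solvent untouched. A drop in that shape's 300 K share would point to a trap. Next I'll change only the sampler, to simulated tempering, and then only the ψ parameters, to Amber96's. I'll fault the model's equilibrium preference only if the shape keeps winning while being left and revisited.

This mechanism has been examined closely in very little material, so until my tests finish I'll call it likely but unconfirmed. If a structure is needed, I'll pool different protocols equally and take the biggest cluster, as the native basin tends to reappear.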